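Cells under strain can lose the very badges that scientists use to count them. In mice modelling Parkinson's disease, protein clumps are customarily identified by a phosphate tag. For unknown reasons some lack it, and these are often in dying cells, so a tag-based census understates death. Any count is vulnerable if its label fails in the cells of greatest interest.

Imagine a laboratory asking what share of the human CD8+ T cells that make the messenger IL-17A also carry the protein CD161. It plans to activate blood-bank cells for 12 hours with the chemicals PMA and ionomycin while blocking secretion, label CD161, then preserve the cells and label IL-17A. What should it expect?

Once again, the badge is inspected after an ordeal that may remove it. Activation supplies the strain, and CD161 on the cell surface dwindles. The share will come out too low, making CD161-bearing cells seem less important than they are.

Happily, this badge appears to be drawn inside the cell, where at least some remains detectable. The laboratory should first fix the cells and make them permeable with a Foxp3 buffer set. It should then add the CD161 antibody DX12 together with the IL-17A antibody for 30 minutes at 4°C, and report CD161 inside and outside combined.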